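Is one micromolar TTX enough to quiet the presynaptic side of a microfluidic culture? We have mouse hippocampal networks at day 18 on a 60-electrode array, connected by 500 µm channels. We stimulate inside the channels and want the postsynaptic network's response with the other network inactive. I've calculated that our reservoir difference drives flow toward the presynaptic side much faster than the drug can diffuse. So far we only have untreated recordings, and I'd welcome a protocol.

It will quiet that side, but it may also wipe out the great majority of the responses you want. The likely reason is that TTX reaches the stretch of axon over your stimulating electrode. Your calculation cannot exclude this, because channels crowded with axons may not carry the predicted flow. The postsynaptic network can keep bursting normally throughout, which makes the failure easy to miss.

Use glutamate receptor antagonists. They prevent backward-traveling spikes from recruiting the presynaptic network, and axons exposed to them still conduct.

1. On the day, get fresh untreated recordings with and without stimulation. A reasonable train has 200 biphasic pulses at 3-second intervals, each ±800 mV and 260 µs per phase.
2. Bring the presynaptic chamber to 50 µM CPP plus 50 µM CNQX to cover NMDA and AMPA/kainate receptors.
3. Hold the postsynaptic medium about 2 mm higher. Each millimeter supplies roughly 10 Pa (density × gravity × height). Read the levels directly, since differently shaped wells make volumes misleading.
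4. Ignore the first 20 minutes, and include a drug-free medium swap as a control.
5. Deliver the same train and count spikes on every electrode 10–300 ms after each pulse. You want the presynaptic response abolished and the postsynaptic response near its original size. If the latter dwindles, check whether antagonist has crossed over.
6. Look for remaining presynaptic spikes, as intrinsic firing and direct antidromic activation survive the drugs.

Don't be surprised by a slightly earlier response peak, or by large spontaneous bursts coming more often with less strength. Separate them from small bursts or you may miss the change. Your counts also contain recurrent firing, so reserve "monosynaptic" for early, time-locked spikes that disappear when you block the postsynaptic chamber's receptors.

This advice rests on limited evidence, and whether less TTX or more distant stimulation would work is unknown. Let step 5 decide for your device.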